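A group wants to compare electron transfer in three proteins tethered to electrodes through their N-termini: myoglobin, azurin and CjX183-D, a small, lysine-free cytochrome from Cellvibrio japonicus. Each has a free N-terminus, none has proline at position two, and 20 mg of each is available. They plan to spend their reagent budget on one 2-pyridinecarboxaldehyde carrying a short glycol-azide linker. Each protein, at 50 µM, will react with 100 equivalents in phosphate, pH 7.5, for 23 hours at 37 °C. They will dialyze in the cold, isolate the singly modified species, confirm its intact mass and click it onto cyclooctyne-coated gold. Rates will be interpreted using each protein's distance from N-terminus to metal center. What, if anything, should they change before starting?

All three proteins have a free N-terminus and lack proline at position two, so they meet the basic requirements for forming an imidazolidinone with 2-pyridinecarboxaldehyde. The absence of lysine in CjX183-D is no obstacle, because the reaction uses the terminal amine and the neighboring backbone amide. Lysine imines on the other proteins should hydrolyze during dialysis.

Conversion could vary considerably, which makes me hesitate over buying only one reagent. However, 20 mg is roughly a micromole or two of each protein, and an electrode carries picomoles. Quantity is therefore a smaller worry than the identity of what they isolate. Which step shows that the tether is on the first residue? Dialysis removes labile adducts, and purification and intact mass select molecules with one label, but none of these establishes position. A tether elsewhere could change how the metal faces the gold, and tunneling rates depend steeply on that separation.

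On mechanism alone, I would have thought a lysine-free protein the safest of the three. Here experimental results, though still sparse, suggest that the chemistry behaves in a way that cannot be worked out from the description: CjX183-D tends to form persistent pyridinecarboxaldehyde adducts at other, unidentified sites. Looking for doubly labeled protein in a small dialyzed sample would reveal that tendency, and discarding those molecules would not make the remainder trustworthy.

They should replace the single purchase with a small screen of several N-terminal reagents on every protein, including a different chemistry such as an oxazoline. I would accept a pairing only once fragmentation spectra place its label at the terminus and the conjugate survives the time needed for coupling and measurement. I am confident that intact mass alone is insufficient, and unsure whether a shared reagent will pass.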